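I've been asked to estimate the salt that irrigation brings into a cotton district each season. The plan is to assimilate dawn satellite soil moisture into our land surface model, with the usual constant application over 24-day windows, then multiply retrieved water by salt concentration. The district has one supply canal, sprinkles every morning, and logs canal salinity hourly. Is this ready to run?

The obvious worry is that salinity drifts through the summer, but the hourly log covers that.

What bothers me is that we dictate how the water arrives and solve only for how much. Any mismatch then has just one outlet. Dengue prevalence estimates can read high at a new clinic for what is probably a similar reason: they assume that blood counts behave as at the old clinic, and interpret other differences as disease.

For me, the outlet is irrigation, and therefore salt. Morning pulses can raise modeled mean moisture above what steady delivery gives, so this goes beyond when the satellite passes. With 0.01 cm³/cm³ able to shift irrigation by a fifth or more, I could overstate the salt load by half and still track the weekly pattern well.

It isn't ready. Experience elsewhere is mixed, so I'll first run equal water under both schedules and compare mean dawn moisture. I'll vary the total to convert that gap into an irrigation error. Then I'll put the true hours into every particle, and check that a known synthetic seasonal total comes back.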